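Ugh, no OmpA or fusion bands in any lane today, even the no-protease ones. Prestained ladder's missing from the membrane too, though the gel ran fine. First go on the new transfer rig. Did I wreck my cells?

No, this looks like a failed transfer. The prestained ladder doesn't depend on your cells or antibodies, so if it was in the gel and isn't on the membrane, your proteins didn't get there either.

On a new rig, the likeliest cause is a reversed sandwich, cassette or leads, which sends everything into the filter paper. The gel belongs on the negative side (usually black) and the membrane on the positive side (usually red). Next is little or no current, from poor contact, the wrong stack thickness or a programme that never started. If you used PVDF, also check that it was wetted in methanol first, since it won't bind protein otherwise. Transferring right through the membrane is less likely, as the larger markers usually remain.

If you still have the gel and papers, look for the ladder. Colour on the paper behind the gel means the transfer ran backwards. A ladder still in the gel points to no current, while colour on the paper beyond the membrane means poor binding or overtransfer. An empty gel with clean papers can also mean reversal, with the dye lost into the buffer. If the protein is still in the gel and it's moist and unfixed, try transferring it again now.

Otherwise, rerun your leftover samples, which should be fine if they were boiled and frozen. For a wet tank, use 25 mM Tris, 192 mM glycine and 20% methanol at 100 V for an hour with cooling. For semi-dry, start around 15 V for 30 minutes, or use the manufacturer's programme and matching buffer. Check that current is flowing before you walk away.

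If sample is scarce, test the rig with ladder alone, putting a membrane on each side of the gel to show which way it travels, or go back to the old rig. From now on, check for the ladder and do a quick Ponceau stain before blocking.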